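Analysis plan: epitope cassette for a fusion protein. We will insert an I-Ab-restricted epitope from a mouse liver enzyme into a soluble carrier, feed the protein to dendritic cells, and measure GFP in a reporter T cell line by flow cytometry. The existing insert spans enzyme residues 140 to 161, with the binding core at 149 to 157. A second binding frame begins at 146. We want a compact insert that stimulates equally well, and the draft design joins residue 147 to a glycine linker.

The default insert will begin at native residue 145, four positions before the core's first residue (P1). Starting at 147 (P-2) keeps the conserved backbone contacts, but residues farther out can contribute severalfold to potency. A carrier and glycine linker may replace only part of that contribution. We will retain the second frame's anchor at 146, since deleting it could cost more than any competition does.

We will compare the existing insert with inserts starting at 145, 146 and 147, plus a 145 version with glycines at 145 and 146 to distinguish side chains from length. The core, C-terminal boundary and carrier will stay constant.

All proteins will be titrated together at matched molar doses. We will fit GFP = baseline + (maximum − baseline) × dose / (EC50 + dose), accepting a shorter insert only if both EC50 and maximum hold across repeats. Improvement on disrupting the second frame would suggest competition. Support for the four-residue default comes mainly from one epitope on one allele, so these curves will decide our final boundary.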